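Skimming a tissue-wide analysis of variants that open or close DNA, I might conclude that only broadly active regulatory proteins matter. I would be wrong. Proteins working in a single cell type get lost among irrelevant variants from elsewhere, and emerge when that cell type's regions are tested alone.

What I take from this reading is that an aggregate understates whatever happens in only one of its compartments.

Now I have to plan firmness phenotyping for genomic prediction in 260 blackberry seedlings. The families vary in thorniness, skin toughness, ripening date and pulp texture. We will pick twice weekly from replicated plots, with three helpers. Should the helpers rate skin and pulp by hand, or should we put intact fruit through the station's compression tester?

The tester aggregates too, so it could understate differences belonging to one compartment. The fruit is my mixed tissue, and skin and pulp are my cell types. Seedlings with superior skin might be ranked as average. Unlike the genomic data, though, a single compression value can't be subdivided afterwards, so I must separate the parts while measuring.

Hand ratings can beat compression in strawberry genetics, with blending the unconfirmed explanation. For blackberry I can only suspect the same. I'll choose hand rating, train the helpers together on a nine-point scale for each tissue, and adjust for helper and picking date. As a check, the same fruit will go through the tester beforehand. Only if its heritability and cross-validated accuracy reach those of the ratings will I give them up.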